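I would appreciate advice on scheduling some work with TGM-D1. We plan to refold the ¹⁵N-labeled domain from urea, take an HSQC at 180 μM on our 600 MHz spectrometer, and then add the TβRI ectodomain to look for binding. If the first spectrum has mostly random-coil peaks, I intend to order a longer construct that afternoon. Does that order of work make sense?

Hold the order. Dilute to about 20 μM, step CHAPS up to 10 mM, and repeat the HSQC. Refolded TGM-D1 initially looks disordered but shows many dispersed peaks under those conditions, so your rule would discard it prematurely.

Reverse the labeling for binding. Labeled TGM-D1 in CHAPS shows no significant response to TβRI, whereas unlabeled TGM-D1 without detergent weakens or erases most of labeled TβRI's backbone peaks, though specificity remains unproven. Add 1.2 equivalents to ¹⁵N-TβRI without CHAPS, follow intensities and shifts, and use TGM-D3 as your nonbinding control.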